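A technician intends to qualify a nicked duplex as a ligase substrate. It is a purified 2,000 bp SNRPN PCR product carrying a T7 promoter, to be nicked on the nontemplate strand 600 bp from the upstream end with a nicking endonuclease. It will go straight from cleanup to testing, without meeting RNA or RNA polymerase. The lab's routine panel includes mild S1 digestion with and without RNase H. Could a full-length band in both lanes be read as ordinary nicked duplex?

Start from what shortens a molecule on a native gel. Both strands must be broken at nearby positions. The nick supplies one break, so the yield of fragments depends on how readily S1 reaches the opposite strand.

In a paired duplex, access is limited to the nick itself, where a mild dose cuts very little. Transcribing nicked SNRPN DNA changes this. RNA pairs with the template and displaces a flap, and RNase H then uncovers that template for any S1 in the tube. In that case, adding RNase H increases cleavage.

That chain of events requires a hybrid. This PCR product will never have been transcribed or mixed with RNA, so there is no displaced flap and nothing for RNase H to uncover. Cleavage with both enzymes should therefore equal the low background with S1 alone.

Any background cutting opposite the nick would give faint bands at 600 bp and 2,000 − 600 = 1,400 bp, equally in both lanes. Run the routine panel unchanged, confirm nicking on a denaturing gel, and read full-length native bands as ordinary nicked duplex.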